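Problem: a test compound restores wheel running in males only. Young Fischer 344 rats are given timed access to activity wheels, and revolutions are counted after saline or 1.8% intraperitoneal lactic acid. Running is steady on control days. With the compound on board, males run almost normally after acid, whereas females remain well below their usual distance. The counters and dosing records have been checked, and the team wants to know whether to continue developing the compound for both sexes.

Calibrate the acid separately in males and females, so that it suppresses running equally, before judging the compound. The males may simply have had less to overcome. In self-stimulation, females of this strain lose about as much maximal responding at 1.8% as males do at 5.4%, even when their baselines agree.

Do not move everyone to 5.4%. In females, that can practically shut down responding after one dose, and two weeks may not bring it back. This risk is thinly documented, and its cause is unknown. Sex differences are also inconsistent between laboratories, and running may have a different ratio, so check as follows.

1. Establish a steady reference for each rat, such as five sessions with counts within 15% of their mean. For animals already exposed, use records from before their first acid injection.
2. Give a few rats per sex progressively stronger acid at 1 ml/kg, beginning low and stopping at clear, partial suppression.
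3. Calculate the percentage lost as 100 × (control count − acid count) / control count. Inspect raw counts too.
4. Adopt concentrations that produce similar losses while leaving some running intact.
5. Hold each further injection until that rat has regained its original reference level. Comparing only with a recent, already lowered count disguises lasting damage. Refer animals that stay low to veterinary staff.
6. Repeat the drug test in counterbalanced order. Check reversibility using subcutaneous ketoprofen at 3 mg/kg, given 30 minutes before acid.
7. Evaluate each sex on its own and list acid strength beside efficacy, since concentration now varies with sex. Equal running deficits do not prove equal inflammation or pain.

If the benefit in males disappears under the matched challenge, suspect a weak analgesic that could only overcome a mild stimulus. If it persists while females still show none, a sex difference deserves further study.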